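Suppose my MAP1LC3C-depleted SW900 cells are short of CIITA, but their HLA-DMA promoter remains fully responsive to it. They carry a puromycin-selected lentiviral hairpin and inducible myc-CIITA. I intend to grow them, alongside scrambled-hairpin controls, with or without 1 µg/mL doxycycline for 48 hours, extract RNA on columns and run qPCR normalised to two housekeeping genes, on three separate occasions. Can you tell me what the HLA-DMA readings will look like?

HLA-DMA transcription depends on CIITA, which is recruited by factors already assembled on the promoter. If the depleted cells lack CIITA but the promoter remains responsive, supplying CIITA bypasses the defect. Forty-eight hours is ample for the transgene to be expressed and its target mRNA to accumulate.

One concern is that doxycycline could change class II expression by itself, for example by inhibiting mitochondrial translation and altering stress signalling. To imitate a rescue, however, it would have to raise HLA-DMA severalfold in cells short of the essential coactivator. At 1 µg/mL for two days, any such effect is likely to be small beside that of CIITA overexpression. Treating cells that lack the inducible construct would measure it, but it does not alter the prediction.

A second concern is leaky expression. Because a little CIITA goes a long way, background transgene activity could lift HLA-DMA in untreated knockdown cells and narrow the starting gap. Erasing that gap would require the leak to replace most of the missing CIITA, which conflicts with the premise that these cells are short of it. Measuring total CIITA mRNA in the same samples would show the extent of any leak.

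Without doxycycline, HLA-DMA should therefore be lower in the depleted cells than in the scrambled controls. With doxycycline, it should rise clearly, probably severalfold or more, reaching or exceeding the untreated control level. If the scrambled cells also carry inducible CIITA, they should rise too, and the two lines should converge to the extent that their transgene expression is similar, with the larger fold increase in the knockdown. If they lack the construct, they should barely change. The exact plateau depends on induction strength and the fraction of cells responding, but the expected result is rescue of HLA-DMA mRNA.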